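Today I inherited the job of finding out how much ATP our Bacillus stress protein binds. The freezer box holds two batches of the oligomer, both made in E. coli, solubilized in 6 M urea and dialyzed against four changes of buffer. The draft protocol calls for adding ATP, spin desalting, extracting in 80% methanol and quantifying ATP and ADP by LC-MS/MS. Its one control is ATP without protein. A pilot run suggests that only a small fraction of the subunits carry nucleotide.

What would I see if I left the ATP out? My instinct says nothing, after all that urea and dialysis, but ATP and ADP from the expression host can persist through both. They would enter the assay with the protein, so the planned control would miss them. I would overstate binding and might read old ADP as hydrolysis.

I will first extract a portion of each batch as it stands. Then I will add protein-only and buffer-only tubes to the protocol, desalt everything alike, measure recovered protein and extract with labeled internal standards.

For each nucleotide, my total is the ATP-treated protein minus the ATP control, in moles per mole of recovered monomer. My baseline is protein-only minus buffer-only, divided by that sample's own monomer. I will report total, baseline and their difference, and believe the gain only if it exceeds replicate uncertainty.

I expect traces at most, though even those could matter at this occupancy. There is too little evidence to assume a standard value, so each batch gets its own. If it proves negligible, I can drop the correction.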